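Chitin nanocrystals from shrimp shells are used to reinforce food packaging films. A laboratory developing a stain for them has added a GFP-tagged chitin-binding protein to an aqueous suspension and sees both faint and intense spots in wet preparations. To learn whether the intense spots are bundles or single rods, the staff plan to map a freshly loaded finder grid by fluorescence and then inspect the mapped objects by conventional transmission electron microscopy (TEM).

The rods must be immobilized before the map is made. As water evaporates, it can drag particles together, so a bundle seen in TEM may have formed after the fluorescence exposure. Alignment beads cannot correct such independent movements, and drying the grid first sacrifices much of the GFP signal.

For cellulose nanocrystals, about 1% gelatin preserves position, dispersion and fluorescence without hiding the particles from electrons. To adapt this approach, blend the labeled chitin at 0.002 mg/mL with an equal mass of 2% gelatin. Give it 15 minutes at 45 °C and let it return to room temperature. Load 5 µL onto a Formvar/carbon finder grid and blot after 2 minutes. Capture fluorescence and landmarks straight away, then allow the grid to dry and examine it unwashed and unstained.

The supporting evidence is limited and concerns cellulose, so chitin needs its own validation. Check that the probe tolerates warming, that gelatin alone gives no spots, and that groups of neighbors keep their arrangement in both images. Only then classify the intense spots.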